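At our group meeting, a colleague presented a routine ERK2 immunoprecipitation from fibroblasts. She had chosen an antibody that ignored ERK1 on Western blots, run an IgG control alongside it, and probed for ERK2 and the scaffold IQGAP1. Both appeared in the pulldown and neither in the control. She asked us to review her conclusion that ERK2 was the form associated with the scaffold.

An antibody can distinguish two denatured proteins yet capture both when they are folded. We therefore pointed out that ERK1 could have delivered her IQGAP1, with IgG remaining blank. We advised probing input, IgG and pulldown for ERK1 too, then repeating the experiment unchanged in ERK2-knockout lysate. Should ERK1 and IQGAP1 still come down above background, the antibody cross-reacts and the responsible form remains unknown. Should both be missing from those beads but present in the input, she can say that scaffold recovery depends on ERK2.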